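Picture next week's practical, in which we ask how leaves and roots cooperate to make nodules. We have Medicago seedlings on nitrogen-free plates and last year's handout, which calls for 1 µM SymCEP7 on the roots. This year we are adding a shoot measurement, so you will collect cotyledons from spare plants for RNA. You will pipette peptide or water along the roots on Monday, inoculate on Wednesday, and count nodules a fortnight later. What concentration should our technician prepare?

Ordinarily we reuse the dose that worked, and that habit fails when delivery moves from root to shoot. On petioles, 1 µM makes nodules fewer and later, while promotion needs just 10 pM to 10 nM, probably because the root's barrier has been skipped.

But look at where your pipette goes on Monday. It goes to the roots, and sampling cotyledons changes nothing about uptake. So we prepare 1 µM as before, keep the 48-hour head start, and expect more nodules than with water.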